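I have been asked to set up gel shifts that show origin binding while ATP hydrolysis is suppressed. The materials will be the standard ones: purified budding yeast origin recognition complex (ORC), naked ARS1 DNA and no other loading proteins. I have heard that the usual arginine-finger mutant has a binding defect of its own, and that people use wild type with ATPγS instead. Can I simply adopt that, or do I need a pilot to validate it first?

I can adopt it straight away. These are the very conditions in which wild type is known to bind about as well with ATPγS as with ATP.

What matters most is keeping Orc4-R267A out of the role of hydrolysis control. ATP improves wild-type binding about sevenfold in a gel shift and does nothing for that mutant. I would see a faint band and be tempted to say that binding requires hydrolysis, which is false.

My working gel needs three wild-type conditions: ATP, ATPγS and no nucleotide. The last gets 0.25 U of apyrase before the ORC goes in. I must keep ORC subsaturating, or a nearly complete shift could conceal the differences. I also want a Walker A mutant, to show how much binding is independent of ATP, and a probe whose ORC site is disrupted, to show that the band is specific.

For each lane I will take the single-ORC band as the shifted signal and work out shifted/(shifted + free). I will express that relative to wild type with ATP on the same gel. Then I will divide each value with nucleotide by the value without it. Anything close to one means no stimulation, whereas both of my nucleotide conditions should come out well above that.

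I should remember that ATPγS is hydrolysed slowly. If I end up incubating for a long time, I will measure turnover, and if there is a lot, a shorter incubation is the first thing to try.

A change of species or origin, or a move to chromatin, would need a check beforehand. Adding Cdc6 or Mcm2–7 would stop me assigning the analogue's effects to ORC, since it inhibits their hydrolysis too. My job involves none of those changes, so I will order ATPγS and go directly to the experiment with wild type.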